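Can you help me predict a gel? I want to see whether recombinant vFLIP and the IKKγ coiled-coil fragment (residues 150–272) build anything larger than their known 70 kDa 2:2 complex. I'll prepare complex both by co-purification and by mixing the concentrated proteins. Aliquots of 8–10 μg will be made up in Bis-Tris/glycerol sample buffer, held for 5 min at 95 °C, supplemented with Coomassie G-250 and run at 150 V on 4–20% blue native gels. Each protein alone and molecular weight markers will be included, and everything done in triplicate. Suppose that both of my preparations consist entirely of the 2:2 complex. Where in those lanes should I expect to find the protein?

An intact 2:2 complex would give one band near 70 kDa in both lanes, perhaps higher because it is elongated. However, five minutes at 95 °C will melt the coiled coil and unfold vFLIP, which will probably aggregate without SDS and is unlikely to refold before loading. Those aggregates could resemble the larger assemblies you're seeking, so omit the heating and keep the samples cold.

As written, expect little or no intact complex from either preparation. Most vFLIP will probably precipitate, stay in the well or smear near the top, while soluble IKKγ fragment (roughly 14 kDa per chain, possibly re-formed into dimers) should run as it does alone.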